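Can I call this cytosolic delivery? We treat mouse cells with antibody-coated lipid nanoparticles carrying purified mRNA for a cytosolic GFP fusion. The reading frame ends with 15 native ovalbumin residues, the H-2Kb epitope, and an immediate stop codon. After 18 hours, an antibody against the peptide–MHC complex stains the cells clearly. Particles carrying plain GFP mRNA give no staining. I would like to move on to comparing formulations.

**Best answer:** Yes. Ending a construct at the epitope causes trouble when you add the fusion to cells as a protein, because its finished C-terminus can load surface MHC-I from outside. That design needs a native downstream tail to make presentation depend on the proteasome.

Your particles contain mRNA, which cannot occupy the peptide groove. The epitope exists only after the message reaches cytosolic ribosomes, so the staining does show delivery. Keep your construct, and compare formulations at matched RNA doses and times, with the plain GFP control alongside.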